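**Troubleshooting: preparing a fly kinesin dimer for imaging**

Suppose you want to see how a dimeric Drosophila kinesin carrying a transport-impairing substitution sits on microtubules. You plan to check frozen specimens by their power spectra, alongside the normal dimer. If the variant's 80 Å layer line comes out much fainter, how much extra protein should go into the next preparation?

**Possible causes.** Either fewer heads are bound, or the heads or lattice are less regular. Extra protein addresses only the first. Monomeric human kinesin-1 N255K looks well decorated despite a faint line, but that rests on visual inspection, and whether dimers or fly motors behave likewise remains open.

**Check first.** Align the segments you already have, omitting disrupted microtubules. Add up equal numbers for the variant, the normal dimer and bare microtubules, all recorded under like conditions. Compare the density projecting from the wall, allowing that moving heads can weaken it as well.

**Confirm binding.** In the same buffer and nucleotide, the variant should sediment with microtubules and stay in the supernatant without them. This does not guarantee coverage on a grid, where evaporation concentrates the buffer.

**Action.** If density is low but the variant binds, adjust grid preparation before discarding anything. If density resembles the normal dimer's, add no extra protein. Keep the specimen, look for head or lattice disorder, and accept that resolution will be restricted.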